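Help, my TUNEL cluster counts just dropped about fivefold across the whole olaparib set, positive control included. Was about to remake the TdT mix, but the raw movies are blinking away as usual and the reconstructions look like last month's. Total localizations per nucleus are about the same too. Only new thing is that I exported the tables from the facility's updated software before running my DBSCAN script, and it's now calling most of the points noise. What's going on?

My bet is that the new export changed the coordinate units, so your DBSCAN radius no longer means the same distance. Going from pixels to nanometres, for example, makes the search radius far too small and turns most points into noise. Leave the TdT mix alone, since normal movies, reconstructions and localization totals all point to the analysis.

Open an old and a new table side by side and compare the headers and coordinate ranges. A nucleus should span roughly 10,000 to 20,000 in nanometres, 10 to 20 in microns, or 100 to 200 in typical camera pixels. If the scale differs, convert on import and keep your original clustering settings. Check the pixel size in the new software too.

If the scale matches, check whether your script reads columns by position, because an added or reordered column could feed it the wrong values. Select x and y by name. Then plot the points your script actually loads. Streaked clusters would mean the export lacks the drift correction used for the reconstruction.

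To confirm the fix, put one of last month's datasets through the new export and check that you recover its old count. Failing that, ask the facility to export with the previous version. Avoid retuning DBSCAN until the counts look right, as you would lose comparability with your earlier experiments.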